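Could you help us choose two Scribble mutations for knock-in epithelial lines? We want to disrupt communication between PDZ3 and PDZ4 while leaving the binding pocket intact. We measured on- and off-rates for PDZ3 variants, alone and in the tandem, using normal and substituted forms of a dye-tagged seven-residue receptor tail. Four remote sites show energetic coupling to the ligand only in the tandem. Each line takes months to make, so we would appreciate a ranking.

Retest the four sites with a longer stretch of the natural receptor tail before ordering any lines. Your cells contain the whole receptor, whereas a ranking made today would describe seven residues and a dye. Strong remote couplings can disappear with a longer ligand that binds about equally well, leaving the tandem looking much like PDZ3 alone.

1. Obtain normal and substituted tails of about fifteen residues, keeping the same substitution.
2. Measure wild type, the four candidates and two uncoupled sites in both protein formats, replicating complete cycles.
3. Take Kd as koff/kon, pairing rates from the same conformation.
4. Compute RT ln[(Kd of protein mutant × Kd of ligand mutant)/(Kd of wild-type pair × Kd of double mutant)]. A negative result means a greater than additive loss of binding.
5. Subtract the single-domain value from the tandem value at each length, propagating errors.

Favor sites whose difference holds at both lengths and clearly exceeds noise, which means at least 0.2–0.3 kcal/mol even with careful kinetics. Length dependence has been examined too little to predict which will pass. If none does, these data do not justify a line intended to break interdomain communication.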